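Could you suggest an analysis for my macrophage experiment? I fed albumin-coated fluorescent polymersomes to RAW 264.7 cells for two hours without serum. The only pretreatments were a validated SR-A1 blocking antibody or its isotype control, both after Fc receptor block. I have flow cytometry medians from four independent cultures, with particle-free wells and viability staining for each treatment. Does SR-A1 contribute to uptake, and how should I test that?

Most people would compare the antibody directly with its isotype control, and that is the right analysis here.

A direct comparison becomes misleading when the blocker is saturating fucoidan. In serum-free RAW 264.7 cells, that polysaccharide can boost uptake of protein-free polymersomes, so its effect on coated ones has to be judged against a bare-particle response. Your cells received only antibodies, so there is no fucoidan enhancement to account for.

Gate on live single cells and subtract the corresponding particle-free median from each sample. For each culture, divide the corrected antibody value by the corrected isotype value. Test the four log ratios against zero with a one-sample t test, then back-transform the mean and its confidence interval. Percent inhibition is 100 × (1 − ratio).

A consistent decrease with comparable viability supports a contribution from SR-A1. Whatever uptake remains could reflect other routes or incomplete blocking, so describe the decrease as antibody-sensitive uptake.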